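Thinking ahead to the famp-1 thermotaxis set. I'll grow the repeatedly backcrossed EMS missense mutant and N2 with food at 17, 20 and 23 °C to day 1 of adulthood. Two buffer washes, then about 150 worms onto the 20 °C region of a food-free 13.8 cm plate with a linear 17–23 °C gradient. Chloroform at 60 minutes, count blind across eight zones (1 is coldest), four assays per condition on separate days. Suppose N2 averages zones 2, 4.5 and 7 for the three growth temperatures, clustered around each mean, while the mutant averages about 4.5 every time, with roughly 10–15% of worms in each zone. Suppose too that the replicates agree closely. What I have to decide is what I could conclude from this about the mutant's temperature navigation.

Let's first ask whether the mutant could simply be too slow. We start in the middle, about 7 cm from either end. At a rough normal speed of 0.15 mm per second, a worm covers over 50 cm of path in an hour. If it loses its heading every half minute or so, random wandering spreads the population roughly 4–5 cm along the gradient, enough to fill the plate. At half that speed we get only about 2 cm and a clear central hump.

Now we compare that with the counts. An even spread gives 12.5% per zone, and we have 10–15% everywhere, including both ends. Poor crawlers could also average 4.5, but they would pile up in zones 4 and 5. These worms travel far enough to reach any preferred temperature. The 20 °C group makes the point especially well, because it starts where it should want to be and still disperses, while N2 stays clustered.

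Could the preference fade during the assay? Starvation and a new temperature can alter it, but generally over a few hours, against our one hour plus washes. N2 shows that the preference lasts long enough and that the gradient, about 0.43 °C per cm, is usable. Even a mutant that lost its preference unusually fast would have a real thermotaxis defect.

We can conclude that the mutant is athermotactic under these conditions: it disperses well but fails to accumulate near its growth temperature, with no evident warm or cold bias. We should show the full distributions, since the mean hides that evidence. The assay cannot tell us whether sensing, temperature memory or steering is at fault, and assigning the defect specifically to famp-1 needs rescue or an independent allele, since tightly linked EMS mutations can survive backcrossing.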